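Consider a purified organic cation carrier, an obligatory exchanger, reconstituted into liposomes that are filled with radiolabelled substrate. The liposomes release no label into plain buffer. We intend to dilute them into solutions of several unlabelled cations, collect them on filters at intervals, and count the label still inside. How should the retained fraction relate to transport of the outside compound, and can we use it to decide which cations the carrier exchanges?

Let P be the trapped label, and assume for this derivation that early loss is first order. In buffer, P(t) = P(0) exp(−bt), where b is the baseline efflux constant. With a partner outside, let baseline efflux become b′ and let exchange contribute x. Then P(t) = P(0) exp[−(b′ + x)t].

Dividing treated by buffer gives R = exp[(b − b′ − x)t].

When b is appreciable, a partner that lowers baseline efflux by more than it adds through exchange gives R above one. Substrates can indeed slow release from cells, as sumatriptan does for dobutamine in HEK293 cells overexpressing OCT1. In such systems, a negative calls for a direct uptake test.

These liposomes lose nothing into buffer, so b = 0 and there is no baseline to reduce. For intact vesicles, b′ is also zero, leaving R = exp(−xt). Because exchange is obligatory, any transported partner drives label out and makes x positive.

Calculate x = −ln(R)/t from the early samples. Read the assay as ordinary counterflow, with release identifying exchange substrates and a flat trace meaning no detectable exchange at that concentration.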